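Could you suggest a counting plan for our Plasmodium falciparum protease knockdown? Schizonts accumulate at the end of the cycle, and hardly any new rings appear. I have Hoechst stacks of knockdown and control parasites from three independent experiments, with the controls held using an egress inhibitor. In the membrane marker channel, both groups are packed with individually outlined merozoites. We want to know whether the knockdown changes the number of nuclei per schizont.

Hoechst spots arise as replicated chromosome sets move apart, initially within a shared envelope. In parasites arrested before segmentation, counting them can overstate nuclear number, which makes a separate Giemsa count useful. Your parasites have individually outlined merozoites, so they have segmented and each nucleus holds one genome.

Go ahead and count the spots as nuclei. Code the files, work through each stack without counting a spot twice, and use only intact, singly infected cells. Calculate the mean per schizont for each group in each experiment, then compare the groups across the three experiments.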